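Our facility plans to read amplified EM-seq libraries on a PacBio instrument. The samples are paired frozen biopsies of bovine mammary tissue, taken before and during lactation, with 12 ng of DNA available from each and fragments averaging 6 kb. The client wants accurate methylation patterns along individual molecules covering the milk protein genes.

Only strands intact from adapter to adapter amplify, whichever instrument reads them. Consensus accuracy cannot replace missing templates. Longer strands offer more places to break, probably explaining why conventional denaturation (85 °C, 20% formamide) costs yield.

Formamide destabilizes duplexes, so it can substitute for heat. Thus, add 13.4 µL to 6.6 µL of purified, protected DNA, making about 67%. Denature for 10 minutes at 80 °C and cool immediately on ice. APOBEC needs no intervening cleanup, so deaminate directly in 100 µL. Greater complexity is likely but unconfirmed; check depth-matched duplicates on a split sample.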